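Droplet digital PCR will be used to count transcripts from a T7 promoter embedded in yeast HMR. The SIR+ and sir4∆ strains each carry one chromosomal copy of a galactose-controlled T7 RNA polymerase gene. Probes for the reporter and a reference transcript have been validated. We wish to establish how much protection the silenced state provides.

Exposure time will be controlled, since the initially tight block becomes leaky with continued induction, and precise counting cannot recover protection already lost in galactose-grown cells. Cultures will first meet galactose, at 2%, after reaching OD600 0.7 in 2% raffinose. We will sample beforehand and 0.5, 1, 2, 4 and 8 hours afterward. Protection is the sir4∆ reporter-to-reference count ratio divided by the SIR+ ratio, reported with its time. Single-copy expression may shift the usual two-hour window, so a pilot will locate when sir4∆ counts are high and SIR+ counts remain near background.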